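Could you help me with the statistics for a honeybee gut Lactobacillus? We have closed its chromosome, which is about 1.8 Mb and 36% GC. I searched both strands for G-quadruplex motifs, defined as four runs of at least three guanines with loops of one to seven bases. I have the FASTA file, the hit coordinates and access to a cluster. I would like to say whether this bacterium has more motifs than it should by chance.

Above all, make control genomes that keep each kilobase's composition where it is. Split the chromosome into adjacent 1-kb pieces, shuffle each with its dinucleotide counts fixed, and concatenate them in order before searching. Generate about 1,000 controls.

AT-rich bacteria often have G-rich neighborhoods at least that long, and motif frequency rises sharply inside them. Controls mixed across the chromosome lose those neighborhoods and can suggest a many-fold excess that vanishes locally. Run that version too, but rest your claim on the windowed one.

For each, calculate p = (1 + controls with at least your count)/(1 + number of controls), and give the counts with log2((observed + 0.5)/(control mean + 0.5)).

Next, mask your hits and measure guanine-run density in 200-bp steps to 1 kb on either side. Values above the genome average reveal patches. Finally, check sensitivity with 200-bp pieces, which may swallow some real signal, and with recurring motif sequences counted once. An excess that holds up supports enrichment, although selection and folding each need separate evidence.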